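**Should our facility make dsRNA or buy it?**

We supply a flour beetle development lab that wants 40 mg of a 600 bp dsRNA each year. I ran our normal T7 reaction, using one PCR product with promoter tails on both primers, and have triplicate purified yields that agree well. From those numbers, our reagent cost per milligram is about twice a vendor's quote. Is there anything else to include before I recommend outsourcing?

**Best answer**

Your estimate could overstate the achievable reagent cost severalfold, enough to reverse the decision. Those primer tails drive polymerases toward each other, which probably hampers transcription. Replicates all share that handicap.

Cost a plasmid with outward-facing promoters instead. Its order is terminators, target, leftward T7 promoter, roughly 225 bp of spacer, rightward T7 promoter, target, terminators. Both targets need sense on the top strand, or you will make only one kind of strand. Use three outward-oriented terminators per end, confirm both target copies, and cut the backbone.

Incubate 250 fmol in 20 µL at 37°C for two hours, then use DNase and RNase T1 before cleanup. Trimmed, terminated transcripts give fewer apparent multimers than run-off products.

Your recovered micrograms are A260 × 46.5 × dilution factor × mL of sample. Count only the full-length share seen on a native gel. Divide the reaction and cleanup cost by that mass, scale to 40 mg, and add cloning and labour.

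Include your current template as a control, since the advantage is not well established across kits or longer incubations.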